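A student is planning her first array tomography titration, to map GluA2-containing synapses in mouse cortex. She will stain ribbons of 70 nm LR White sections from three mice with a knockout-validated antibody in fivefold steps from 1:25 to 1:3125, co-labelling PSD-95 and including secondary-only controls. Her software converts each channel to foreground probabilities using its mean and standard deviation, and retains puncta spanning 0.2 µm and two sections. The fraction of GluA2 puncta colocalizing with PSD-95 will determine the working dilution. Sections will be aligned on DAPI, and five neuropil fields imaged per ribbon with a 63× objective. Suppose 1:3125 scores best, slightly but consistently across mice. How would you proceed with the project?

A win for the most dilute antibody could be real, since dilution often removes weak off-target binding first. Antibody exhaustion is unlikely: assuming a stock near 1 mg/mL, a droplet at 1:3125 still holds roughly a hundred billion molecules, far more than the exposed epitopes. However, that is only about 2 nM, so binding may be slow and incomplete. With few receptors accessible on each section, weaker synapses could easily fail the two-section rule. Her score would not penalize this, because finding only the brightest tenth of synapses can give excellent colocalization.

The normalization creates a more deceptive risk. Scaling each channel by its own mean and standard deviation discards absolute brightness. Across this series the GluA2 antibody falls 125-fold, while any bleed-through or secondary cross-reaction from PSD-95 stays constant. A leak worth roughly 1% of the true signal at 1:25 could rival it at 1:3125. The software would promote that faint copy to puncta, which would colocalize almost perfectly. Secondary-only sections lack the PSD-95 primary and would miss this, as would knockout validation of the antibody alone. Consistency across mice fits either artefact.

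Random noise worries me less, because it rarely persists across sections and would lower the score. Alignment errors should affect all dilutions similarly, and chance overlap is modest with roughly one synapse per cubic micrometre.

I would not adopt 1:3125 yet, and I am fairly confident the score alone cannot justify it, though unsure which artefact, if either, is operating. First, stain a ribbon with the PSD-95 primary and both secondaries, omitting anti-GluA2, and compare raw intensities and detected puncta under identical settings. Second, use the existing images to calculate the fraction of PSD-95 puncta carrying GluA2. Then map at the greatest dilution that stays clearly above that control and keeps this fraction near its plateau, even if its original score is slightly lower.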